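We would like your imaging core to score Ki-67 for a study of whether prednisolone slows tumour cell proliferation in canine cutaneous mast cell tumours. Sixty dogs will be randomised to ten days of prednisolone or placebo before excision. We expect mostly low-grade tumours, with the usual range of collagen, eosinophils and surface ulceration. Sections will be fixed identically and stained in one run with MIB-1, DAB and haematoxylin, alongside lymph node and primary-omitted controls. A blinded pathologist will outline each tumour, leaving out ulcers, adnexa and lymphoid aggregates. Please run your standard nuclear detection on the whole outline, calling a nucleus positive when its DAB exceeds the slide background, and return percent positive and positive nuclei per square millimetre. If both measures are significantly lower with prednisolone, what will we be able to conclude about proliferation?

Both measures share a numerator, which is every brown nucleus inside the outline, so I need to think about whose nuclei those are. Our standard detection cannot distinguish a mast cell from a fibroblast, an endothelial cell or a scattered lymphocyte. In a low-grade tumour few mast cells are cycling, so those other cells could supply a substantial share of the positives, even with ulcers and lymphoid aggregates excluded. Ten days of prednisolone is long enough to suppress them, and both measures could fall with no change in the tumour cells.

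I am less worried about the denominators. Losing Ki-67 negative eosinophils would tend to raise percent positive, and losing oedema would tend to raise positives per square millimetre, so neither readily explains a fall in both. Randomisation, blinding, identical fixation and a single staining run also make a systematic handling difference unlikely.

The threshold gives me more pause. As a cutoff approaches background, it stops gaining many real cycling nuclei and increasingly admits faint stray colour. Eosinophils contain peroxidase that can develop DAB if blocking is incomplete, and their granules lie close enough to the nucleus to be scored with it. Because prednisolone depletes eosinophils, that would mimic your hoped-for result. Would your controls catch it? Omitting the primary antibody tests for peroxidase, provided the section contains eosinophils, but it cannot reveal weak nonspecific binding of MIB-1 itself. We therefore need to look at granulocytes on the fully stained slides. With so few mast cells cycling, even faint colour in a modest number of them could inflate both measures in the placebo arm.

If both measures fall, you could conclude that there are fewer brown nuclei after prednisolone, but you would not have established that the tumour cells proliferate less. A stricter intensity threshold should remove much of any faint signal, although it would not prove which cells remain.

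I would stain Ki-67 together with KIT in a contrasting colour and make the primary outcome the percentage of identified mast cells with clearly labelled nuclei. That also deals with dividing stromal and lymphoid cells. Have your blinded pathologist inspect the overlays in areas rich in eosinophils to confirm that they are excluded. A fall in that measure would support a smaller cycling fraction of tumour cells.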